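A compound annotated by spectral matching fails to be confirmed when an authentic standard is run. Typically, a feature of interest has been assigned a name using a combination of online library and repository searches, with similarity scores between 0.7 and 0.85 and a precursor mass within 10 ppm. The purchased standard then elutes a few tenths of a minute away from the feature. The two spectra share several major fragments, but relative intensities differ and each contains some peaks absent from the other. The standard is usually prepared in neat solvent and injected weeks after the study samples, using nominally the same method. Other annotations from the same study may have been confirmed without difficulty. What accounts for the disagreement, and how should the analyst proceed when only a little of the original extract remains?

Most likely the feature is an isomer or close relative of the standard. Scores of 0.7 to 0.85 often reflect shared substructures, and 10 ppm can admit several formulas. Alternatively, column aging or matrix may have shifted retention, while coisolated ions or different collision energies altered the spectrum.

The analyst should exhaust the checks that consume no extract first.

1. Recheck the formula, isotope pattern and adduct in the original data. Fragments that do not track the precursor suggest coisolation, while a heavier coeluting ion may indicate that the feature is an in-source fragment.
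2. If a score came from a fast indexed search such as FASST, recompute it from both unfiltered spectra. These searches compare simplified spectra, which may hide conflicting peaks, so a raw cosine below about 0.7 suggests the match was weak from the start.
3. Rerun the standard alongside previously confirmed compounds at the original collision energy, ideally in similar matrix. If those have shifted comparably, drift is plausible.
4. Inject a few microliters of extract from a low-volume insert, using targeted MS/MS with an isolation window near 1 m/z.
5. Follow with an aliquot spiked to roughly double the peak, keeping the solvent composition constant. Excess standard can hide a shoulder.

Two peaks or a shoulder reject the annotation. One symmetrical, larger peak supports it, provided the unspiked extract and standard give matching spectra in that session. If the result is ambiguous, any remainder is best spent on a shallower gradient or different column chemistry. Failing confirmation, the feature should be reported as a putative class or an unknown.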